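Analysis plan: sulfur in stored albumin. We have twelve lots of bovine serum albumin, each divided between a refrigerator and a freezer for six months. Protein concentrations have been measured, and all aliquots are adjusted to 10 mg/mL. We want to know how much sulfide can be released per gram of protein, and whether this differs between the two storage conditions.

Sulfide will be released by hot alkali without a reductant. Ascorbate, although part of the 37 °C recipe, will be omitted because it is unnecessary and sharply lowers the yield in NaOH at 80 °C.

Each 50 µL aliquot will receive 100 µL of 0.4 M trisodium phosphate, which is more reproducible than NaOH, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. Zinc must precede heating, or most of the signal is lost. Capped tubes will be shaken at 95 °C for 45 minutes.

Pellets will be collected, washed three times with phosphate-buffered saline and suspended in 200 µL water. We will add 50 µL of 70 mM N,N-dimethyl-p-phenylenediamine with 40 mM ferric chloride in 4 M HCl, wait 30 minutes and read at 663 nm against identically processed blanks and sulfide standards.

The outcome will be the within-lot difference in alkali-labile sulfur, in µmol/g (nanomoles of sulfide per milligram of protein). Because disulfides contribute, we will make no claim about polysulfide content.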